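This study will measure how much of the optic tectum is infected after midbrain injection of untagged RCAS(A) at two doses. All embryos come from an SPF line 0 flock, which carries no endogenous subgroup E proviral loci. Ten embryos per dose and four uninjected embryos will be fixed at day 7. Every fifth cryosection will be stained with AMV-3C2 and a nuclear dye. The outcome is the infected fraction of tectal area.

Marker choice: Infection will be scored from p19 Gag staining. Gag can mislead in ordinary SPF flocks, where endogenous proviruses produce clone-like patches in some embryos and subgroup-specific envelope detection is needed. This line lacks those loci, so AMV-3C2 is suitable and no envelope assay is required.

Controls: Uninjected embryos will establish background fluorescence. Each staining run will include a known infected section and a secondary-only section. Exposure and threshold will be fixed from these controls before experimental images are scored.

Measurement: An observer blind to dose will outline the tectum in the nuclear channel, excluding folds and tears. For each embryo, Gag-positive area summed across sections will be divided by total outlined area.

Comparison: The embryo is the unit of analysis. We will plot every value and report the difference in mean infected fraction between doses, with a Welch 95% confidence interval. Injected embryos without signal will be retained as zeros.

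Interpretation: Gag-positive area will be reported as infected area. Any claim about expression of the insert will require a separate assay.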